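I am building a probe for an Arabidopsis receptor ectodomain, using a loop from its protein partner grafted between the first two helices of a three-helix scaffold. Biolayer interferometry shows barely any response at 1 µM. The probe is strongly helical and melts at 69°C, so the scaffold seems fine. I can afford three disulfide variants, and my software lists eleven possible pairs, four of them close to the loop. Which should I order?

Spend one of your three orders on a scaffold-only pair that joins helices one and two at the ends farthest from the loop. Use the second near the graft junctions and the third to fasten the loop to helix three. Accept only pairs with Cβ spacing of roughly 3.5–4.5 Å and χ3 close to ±90° that preserve the loop's contacts and shape.

Your scaffold may be less sound than it seems. Heat-resistant helices can pack slightly out of position and present a loop badly. Because they act as stiff rods, a remote tether may correct this, sometimes raising affinity over tenfold and surpassing local tethers. Ordering three pairs near the loop would never reveal that. There is too little evidence to say how often it happens, which is why you should cover all three locations.

Run each verified monomer with the parent, scouting from 5 nM to 50 µM. Follow with a twofold series around each estimated KD, allowing longer dissociation times. Let affinity and off-rate decide, whatever the melting temperatures are.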